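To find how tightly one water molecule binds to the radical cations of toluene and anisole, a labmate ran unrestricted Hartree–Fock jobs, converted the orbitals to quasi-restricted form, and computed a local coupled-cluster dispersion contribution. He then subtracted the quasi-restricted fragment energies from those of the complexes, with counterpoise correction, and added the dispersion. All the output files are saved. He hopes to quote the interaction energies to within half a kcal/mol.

Quoted as they stand, these values could be off by around 1 kcal/mol, in no reliably predictable direction. His method, HFLD, needs quasi-restricted orbitals only for dispersion, and unrestricted (UHF) energies usually give a better Hartree–Fock term for these hydrates, despite their poor reputation in MP2. He should retrieve them and report the counterpoise-corrected E_UHF(complex) − ΣE_UHF(fragments) plus his existing dispersion. Restricted totals deserve consideration only if ⟨S²⟩ for a complex or cation is far above 0.75, by roughly 0.2 or more. One coupled-cluster check would test his accuracy claim.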